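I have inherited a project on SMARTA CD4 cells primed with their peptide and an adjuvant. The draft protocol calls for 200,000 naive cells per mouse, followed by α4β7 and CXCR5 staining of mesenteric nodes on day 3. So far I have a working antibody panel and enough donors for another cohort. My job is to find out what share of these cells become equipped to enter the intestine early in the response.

I should compare 5,000, 50,000 and 200,000 cells, identically immunized, on both day 3 and day 5. My instinct says competition would make our α4β7 estimate conservative. Yet with OT-II cells, large transfers inflate the nodal fraction on day 3, and the excess is gone by day 5, without detectable changes in CXCR5 frequency or relative egress. I cannot assume SMARTA cells behave alike. For each day, I will calculate high-dose minus low-dose percentage and its confidence interval. Then I will take the smallest dose giving enough events and report any early dose dependence.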